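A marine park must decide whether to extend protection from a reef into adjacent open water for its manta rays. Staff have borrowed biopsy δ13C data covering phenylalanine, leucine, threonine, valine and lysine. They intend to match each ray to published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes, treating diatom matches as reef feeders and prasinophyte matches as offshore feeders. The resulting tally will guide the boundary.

Question 1. What must be settled before the tally can inform the boundary?

Staff must establish whether their five amino acids distinguish diatoms from prasinophytes. The biopsies lack isoleucine, and without it those two groups are expected to overlap. A missing lysine value would matter much less, since all four groups can separate without it. The classifier would nevertheless name a source for every ray, so the boundary could end up resting on noise.

Question 2. How should they test this?

They should use the cultures, as the overlap is known from just one library and has no established error rate. For each sample, they calculate centred value = δ13C − that sample's panel mean, and then drop one column, which is redundant because the values sum to zero. They fit linear discriminant analysis with all six amino acids, then recentre and refit with the available five. Finally, they compare cross-validated confusion matrices pair by pair. Overall accuracy is insufficient, because the other two groups can keep it high.

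Question 3. If the pair merges, how can they still advise the park?

The first choice is to obtain isoleucine for the biopsies and centre rays and cultures over the identical panel. They should then check each ray's distance from the clusters, since sources such as cyanobacteria are missing, and read assignments as resemblance rather than diet shares.

A pooled source would be honest but could not locate the boundary. Without isoleucine, they should skip algal assignment and compare individual centred amino acids with those of known reef and offshore consumers. Reef feeding may show as higher phenylalanine and lower threonine and lysine.

Because habitat is the real target, they can also train and cross-validate a classifier on zooplankton from known reef, offshore surface and deep habitats, adding phenylalanine and lysine δ15N for both plankton and rays. Carbon should stay in that model, as elevated source δ15N can mean either reef or deep feeding.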